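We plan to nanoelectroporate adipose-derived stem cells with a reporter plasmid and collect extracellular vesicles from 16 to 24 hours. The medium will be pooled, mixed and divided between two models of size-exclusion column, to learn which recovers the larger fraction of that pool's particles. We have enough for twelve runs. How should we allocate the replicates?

A single pulse followed by one late collection does make me pause, because a short-lived response can be over before sampling starts. In these cells, vesicle mRNA peaks near 8 hours, ahead of particle release near 12, and then falls quickly. Your window will therefore miss the best-loaded vesicles.

To mislead you, though, that decline would have to enter the quantity being compared. You are measuring particles out divided by particles in, and both columns receive the same mixture. However much mRNA was exported earlier, it cannot change which column recovers more of this pool.

Keep your collection as planned. Run six aliquots on each model, using separate columns if you can, and randomise the order of runs and counts. Measure the input alongside the eluates, and report the difference in recovery with its confidence interval.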